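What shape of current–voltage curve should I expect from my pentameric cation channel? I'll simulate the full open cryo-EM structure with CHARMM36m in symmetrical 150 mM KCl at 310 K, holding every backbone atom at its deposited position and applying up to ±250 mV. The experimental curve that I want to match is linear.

Your curve will depend on everything you immobilise, including the approaches to the pore. A fixed model keeps any bottleneck it starts with, and a wide passage can carry only what reaches it.

In these receptors, the side windows between extracellular subunits can supply most of the ions, and can be too tight even when the pore is open. If yours are, expect false outward rectification, with severalfold too little inward current.

So relax the protein before fixing it. Run about four 1 µs simulations with no backbone restraints or field, weakly tethering the agonist. After the window radii settle, pick two or more frames whose pores remain hydrated, and hold each backbone to its own frame at 5 kcal/mol/Å² under voltage. Compare inward and outward slopes with experiment separately. The limited evidence suggests that you should expect a straighter curve, though some rectification may remain and outward conductance may overshoot.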